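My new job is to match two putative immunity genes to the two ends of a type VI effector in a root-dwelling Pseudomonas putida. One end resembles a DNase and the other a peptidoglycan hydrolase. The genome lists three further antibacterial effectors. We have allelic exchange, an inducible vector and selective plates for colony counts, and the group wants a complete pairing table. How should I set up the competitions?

A pairing is inferred from rescue, so it depends on my choosing something that can be hurt. Taking away a cell's dedicated protection doesn't ensure that. If it survives regardless, an active enzyme looks dead and its inhibitor looks pointless.

The tempting prey is our own strain with the locus deleted. Should it tolerate the hydrolase, my table would come out tidy and one pair short. Such tolerance occurs in Aeromonas, for unknown reasons. In P. putida it's only a suspicion, which a susceptible foreign prey would let me test.

I'll try E. coli, first expressing each domain inside it, with a periplasmic signal on the hydrolase and the secretion domain alone as a control. Since E. coli lacks immunity to our other effectors, I'll delete those three along with mine, leaving immunity genes intact. That attacker should still release Hcp, and any killing above a secretion-deficient control will send me looking for a missed effector. Then I'll add back the full protein or each secreted truncation. Both E. coli and deleted kin will carry empty vector, either candidate or both, and I'll read each pairing in whichever species that truncation kills.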